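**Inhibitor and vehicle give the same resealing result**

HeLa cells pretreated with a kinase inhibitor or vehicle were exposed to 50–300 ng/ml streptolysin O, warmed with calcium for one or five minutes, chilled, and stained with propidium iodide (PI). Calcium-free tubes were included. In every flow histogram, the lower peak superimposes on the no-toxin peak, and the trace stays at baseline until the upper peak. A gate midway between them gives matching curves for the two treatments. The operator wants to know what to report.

**Assessment.** Keep the midway gate. It becomes misleading when partly resealed cells admit a trace of dye, pushing the lower peak rightward or filling the gap, because those cells are then scored as recovered. That pattern calls for a gate at the top edge of the no-toxin population. Here the lower peak matches the no-toxin peak and the gap is empty, even after one minute at the highest dose. Repair is behaving as all-or-none, so the existing gate misses no leaky population.

**Action.** Finish the ordinary analysis.

1. Apply the same debris and doublet exclusions to all files, taking care to retain wounded cells whose scatter has changed.
2. Leave the PI gate in the valley for every dose and both treatments.
3. Record the bright percentage with toxin, P, and in the matching toxin-free tube, P₀.
4. Calculate failure to reseal as 100 × (P − P₀)/(100 − P₀).
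5. Verify that the treatments give similar permeabilization without calcium, preferably including a dose below saturation. Unequal injury would confound the comparison.
6. Plot the corrected values against dose for each recovery time, showing variation among independent experiments. Pay most attention to doses at which vehicle cells are just beginning to fail.
7. Check the outcome by imaging attached cells.

**Reporting.** If the controls agree, state that the inhibitor had no detectable effect on resealing at the concentration, toxin doses and times tested. The design already covers early recovery and strong wounding, so slow cells catching up is an unlikely explanation for the matching curves. No regating is needed.

**Limits.** Laboratories differ in whether they see partial resealing, and the evidence about it is limited. Include a histogram overlay in the report, and inspect a fresh one whenever you change the cell line or toxin batch.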